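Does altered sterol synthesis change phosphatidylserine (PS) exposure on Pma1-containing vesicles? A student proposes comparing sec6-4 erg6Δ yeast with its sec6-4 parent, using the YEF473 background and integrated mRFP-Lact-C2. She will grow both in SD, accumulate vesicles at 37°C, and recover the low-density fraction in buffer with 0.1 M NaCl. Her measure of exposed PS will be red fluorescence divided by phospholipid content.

Each value comes from all the fluorescent probe recovered with the vesicles, so it combines PS-dependent binding with any background.

**1. If the mutant were 30% dimmer, would it retain 70% of its exposed PS?**

That would not follow. Vesicles from SD-grown cho1Δ cells lack PS entirely and still yield approximately two-thirds of the parental value. A 30% decrease is compatible with nearly complete loss.

**2. Which change would most improve her measurement?**

She should grow the cells in rich YPDA, where the background falls to between a fifth and a quarter of its SD level. She must first establish that her strains, including the sterol mutant, stay alive through two hours at 37°C in that medium.

**3. What must she measure before interpreting a difference?**

She needs vesicles from a sec6-4 cho1Δ reporter strain in each medium she uses. If it requires 1 mM ethanolamine, all the compared cultures should receive it. Once replicates show the parent clearly above this control, she should assess erg6Δ by where it falls between the two.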